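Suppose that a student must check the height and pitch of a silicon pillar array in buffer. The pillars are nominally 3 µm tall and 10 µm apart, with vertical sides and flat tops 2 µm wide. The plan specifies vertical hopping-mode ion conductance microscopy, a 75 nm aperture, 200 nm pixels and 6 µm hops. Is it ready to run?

Collision during sideways travel is the obvious concern, but the hops are twice the pillar height.

The walls, however, run parallel to the approach. Surfaces in that orientation can escape a current-sensing probe, probably because they hardly restrict the flow of ions. A sharp needle may thus be recorded as bare substrate.

For a whole structure to vanish, it must also lack a top wide enough to stop the pipette. Each pillar presents a horizontal platform ten pixels and more than twenty-five apertures across. The current will reach the setpoint above that platform, whatever happens beside the walls.

The plan is therefore ready, since broad tops remain measurable vertically. The student should scan as specified, level the image on the open floor, take height from the middle of each top, and take pitch from the distances between their centres.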